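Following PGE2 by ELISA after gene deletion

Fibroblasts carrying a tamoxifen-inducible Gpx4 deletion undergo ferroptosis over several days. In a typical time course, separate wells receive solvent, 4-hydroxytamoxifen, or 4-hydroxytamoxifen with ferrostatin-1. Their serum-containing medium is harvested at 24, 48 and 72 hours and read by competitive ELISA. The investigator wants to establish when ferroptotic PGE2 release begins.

A quick reading would mistake overlapping solvent and co-treatment curves for proof of ferroptosis dependence. Ferrostatin-1 can lower the resting prostaglandin output of fibroblasts, so co-treated wells may match solvent while lying well above their proper baseline.

At every harvest, therefore, include undeleted cells given ferrostatin-1 alone, and record cell numbers and death. Calculate the fold change caused by deletion twice, once without the drug and once with the drug in both groups. Compare these through the interaction term of a two-way ANOVA on log concentrations. Dependence is supported when the fold change with the drug is near one and clearly the smaller. Similar values leave the question open. The drug-only wells must read within the kit's quantifiable range, or their ratio is unreliable.

Incubate complete medium without cells for each interval as well, since the kit's buffer blank cannot reveal what serum contributes. Healthy cells consume oxylipins, and losing that consumption can resemble secretion. Date net release from the first harvest at which deleted cultures exceed both solvent cultures and cell-free medium.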